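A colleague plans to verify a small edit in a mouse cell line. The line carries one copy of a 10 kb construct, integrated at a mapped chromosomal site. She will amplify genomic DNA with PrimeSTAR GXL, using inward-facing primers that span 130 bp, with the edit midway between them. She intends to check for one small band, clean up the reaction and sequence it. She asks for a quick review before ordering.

The plan is sound. The enzyme, spacing and construct size do resemble a case in which a second band appears. When the template is an 8–11 kb circle, such a pair amplifies both the short interval and the entire circle plus that interval. Integrated tandem repeats also give the long band, because the neighboring copy supplies another set of primer sites. For someone sequencing a whole plasmid, that band is the one to purify, since it has no gap.

Her construct, however, is a single copy within a chromosome. A polymerase that continues past the opposite primer site never comes round to it again and meets no adjacent repeat. By that geometry, she should expect only the 130 bp product.

That product contains what she needs. The edit lies between the primers, so its sequence will be copied from the template. She has no reason to compare outward primers or look for a 10 kb band. She should order the pair, confirm the small band and sequence it as proposed.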